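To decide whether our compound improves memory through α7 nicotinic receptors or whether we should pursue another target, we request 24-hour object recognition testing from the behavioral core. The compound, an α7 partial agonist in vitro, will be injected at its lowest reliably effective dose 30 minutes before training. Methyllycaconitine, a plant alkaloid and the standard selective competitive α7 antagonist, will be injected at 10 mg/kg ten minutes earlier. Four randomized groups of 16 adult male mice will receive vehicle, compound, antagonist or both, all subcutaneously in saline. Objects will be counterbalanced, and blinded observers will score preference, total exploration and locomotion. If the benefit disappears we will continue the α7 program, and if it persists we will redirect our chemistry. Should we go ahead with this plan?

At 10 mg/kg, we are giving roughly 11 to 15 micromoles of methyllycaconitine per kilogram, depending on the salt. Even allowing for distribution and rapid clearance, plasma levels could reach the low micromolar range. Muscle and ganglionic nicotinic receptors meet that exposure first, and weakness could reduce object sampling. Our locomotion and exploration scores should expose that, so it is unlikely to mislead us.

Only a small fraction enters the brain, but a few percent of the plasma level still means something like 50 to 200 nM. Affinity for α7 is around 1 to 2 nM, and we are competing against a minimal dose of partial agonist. That looks comfortable, but our estimate includes drug bound to tissue, and only free drug reaches receptors. Can we abandon a target on that basis? A persisting benefit would look the same whether α7 was irrelevant or simply unblocked. Occupancy of 20% shifts the required agonist concentration by just a quarter, whereas 98% shifts it fiftyfold.

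Arithmetic will not tell us which end we are near. What has been found experimentally with this antagonist is that even our dose may occupy only a small minority of brain α7 receptors. Support for that is limited, and systemic dosing does block agonists in some laboratories, so we should treat it as a risk to test.

We should revise the plan to use NS-6740, which enters the brain readily and desensitizes α7, at 10 mg/kg subcutaneously ten minutes before our compound. Beforehand, we should confirm high brain occupancy and reversal of a known α7 agonist on that schedule. I cannot say that methyllycaconitine would fail, but I am sure the present design would not tell us if it had.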